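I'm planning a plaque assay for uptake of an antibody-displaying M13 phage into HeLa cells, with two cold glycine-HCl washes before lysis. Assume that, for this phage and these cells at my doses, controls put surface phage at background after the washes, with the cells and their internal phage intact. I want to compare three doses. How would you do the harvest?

Do the two acid washes exactly as in your controls, keeping the same pH, temperature and contact time at every dose. Then rinse with neutral buffer, collect the cells and lyse them in a buffer that preserves infectivity. Titer serial dilutions and express the counts per cell. Matched, unlysed cells make a useful running check and give you any background to subtract.

Acid stripping is a problem when it leaves bound phage that is then counted as internalized. That happens with PK1A2, which binds polysialic acid, on kSK-N-SH neuroblastoma cells, and acid also changes the morphology of those cells. For that pairing, you would use a complete protocol of washes and warm incubations with soluble polysialic acid.

The deciding fact for you is that your controls cover your own phage, cells and doses. They show that the surface is cleared while cells and internal phage are preserved, which is all that a stripping step has to achieve. Keep your glycine washes and run the dose comparison.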